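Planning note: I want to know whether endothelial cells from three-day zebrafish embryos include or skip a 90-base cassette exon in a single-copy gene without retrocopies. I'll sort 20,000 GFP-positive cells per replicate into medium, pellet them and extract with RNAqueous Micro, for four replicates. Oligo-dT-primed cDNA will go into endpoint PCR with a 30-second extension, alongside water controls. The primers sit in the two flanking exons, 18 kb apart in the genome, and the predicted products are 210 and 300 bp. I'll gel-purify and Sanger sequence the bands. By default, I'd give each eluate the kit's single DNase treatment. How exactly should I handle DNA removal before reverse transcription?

Twenty thousand sorted cells will give me a small amount of RNA, probably tens of nanograms, and some genomic DNA will come through the column with it. One DNase treatment will remove most of that DNA, so what matters is whether the remainder could imitate or obscure either splice product.

Oligo-dT priming won't exclude it, since DNA carries straight through reverse transcription into the PCR. But my primers are 18 kb apart in the genome, and a 30-second extension cannot realistically copy that distance. Unspliced pre-mRNA faces the same barrier. An intronless retrocopy could give a short product indistinguishable from cDNA, but this gene has none. Genomic DNA therefore has no plausible route to a correctly joined 210 or 300 bp product.

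Residual DNA could misprime elsewhere and happen to give a similar size, but Sanger sequencing would expose that, because I need to see the expected exon junctions. Carryover of an earlier amplicon would have the right sequence, but the water controls address reagent contamination, and further digestion of the eluate wouldn't prevent contamination at PCR setup. Preferential amplification of the shorter product could distort the band ratio, though that is unrelated to DNA removal and I am only asking which forms are present.

Going the other way, a second digestion or another cleanup would cost some of my limited RNA, which could make a minor isoform harder to detect. The kit's treatment is designed for these small eluates, and its inactivation step removes the enzyme and divalent cations before they can harm the RNA or new cDNA.

I see no credible risk of residual DNA changing the splicing call. I'll give each eluate the single DNase treatment as the kit directs, pellet the inactivation reagent, and take the clear supernatant into reverse transcription as usual.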